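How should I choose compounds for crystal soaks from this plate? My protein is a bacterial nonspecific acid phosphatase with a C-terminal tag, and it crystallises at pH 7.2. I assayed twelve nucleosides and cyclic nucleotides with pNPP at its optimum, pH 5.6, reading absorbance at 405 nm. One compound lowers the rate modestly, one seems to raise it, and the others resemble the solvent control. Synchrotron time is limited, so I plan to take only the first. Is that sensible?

You cannot rule out the other eleven yet, because you have only tested them in acid. With these enzymes, inhibition can be much stronger at pH 8 even though turnover is slower, and a compound that stimulates at the optimum can become an inhibitor. The reversal is known from very limited evidence and does not predict what happens at pH 7.2, so measure that too.

Make three buffers: 50 mM sodium acetate at pH 5.6, and phosphate-free buffers such as Tris at pH 7.2 and pH 8. Include 100 mM NaCl, 1 mM MgCl₂ and 0.01% Triton X-100 in all three. Begin with 15 nM enzyme and 1 mM pNPP, and check that product accumulates linearly in each. A faint signal calls for longer incubation or extra enzyme, so do not abandon the slow buffers.

Now run all twelve in all three at 100 µM, plus 1 mM for likely weak binders if they dissolve. At timed intervals, transfer 60 µL into 100 µL of 3 M NaOH and read at 405 nm. Without this quench, nitrophenol gives different colour intensities in the different buffers. Subtract no-enzyme blanks and calculate:

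Relative activity = rate with compound / rate with vehicle at the same pH.

Leave the three ratios separate, since averaging could cancel inhibition against stimulation. A repeatable drop beyond control scatter in any buffer counts as a hit. Note which buffer, and reject only compounds that inhibit in none.

Your apparent activator needs a dose series across pH. Also try tag-free protein and run size-exclusion chromatography, because tags can change oligomeric state and the response to ligands.

Finally, vary substrate S and inhibitor I where each hit inhibits. Fit the competitive equation, v = Vmax·S/[Km(1 + I/Ki) + S], against alternatives. Determine Km at every pH, as it affects percentage inhibition, and repeat in another buffer to exclude buffer effects. Favour the inhibitory pH for soaks if your crystals tolerate it.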